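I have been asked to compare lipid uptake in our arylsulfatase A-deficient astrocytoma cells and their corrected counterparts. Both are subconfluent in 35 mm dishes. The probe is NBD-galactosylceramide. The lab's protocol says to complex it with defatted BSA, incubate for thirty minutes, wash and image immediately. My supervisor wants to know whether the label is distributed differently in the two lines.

My first question is whether albumin will deliver enough. It does relatively poorly with NBD-sulfatide, where a cationic transfection reagent such as FuGENE HD can load several times more. The likely explanation is that sulfatide's negative charge lets it complex with the reagent, much as DNA does.

My probe, though, is galactosylceramide. It has no sulfate and is uncharged, so that reason for changing carriers is absent. BSA is the normal carrier for such a lipid, and I will use it.

I am also recording where the label sits directly after loading. Exported breakdown products matter when totaling turnover over a chase, but this job asks for images, so the protocol covers what I need.

I will make one batch of the BSA complex for both lines, load them for the same thirty minutes, and wash them identically. Then I will image in medium without phenol red at matched settings, keeping exposures short because NBD bleaches. An unlabeled dish of each line will give me the background. The protocol can go ahead as written.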